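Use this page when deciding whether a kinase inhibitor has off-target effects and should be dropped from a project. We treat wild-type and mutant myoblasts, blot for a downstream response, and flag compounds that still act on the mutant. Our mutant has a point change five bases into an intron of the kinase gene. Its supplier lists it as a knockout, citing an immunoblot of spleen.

1. Assume that these myoblasts retain some kinase. A weakened splice site can yield protein in muscle cells despite a blank in spleen, so an apparently off-target effect could be on-target.
2. Before dosing, probe total kinase in wild-type, mutant and validated deletion myoblasts on one membrane, both resting and stimulated. The deletion distinguishes leftover kinase from antibody cross-reaction.
3. If the mutant retains a specific band, judge compounds in the deletion, because the remaining protein may be active.
4. Accept the supplier's label only once your own myoblasts test blank.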